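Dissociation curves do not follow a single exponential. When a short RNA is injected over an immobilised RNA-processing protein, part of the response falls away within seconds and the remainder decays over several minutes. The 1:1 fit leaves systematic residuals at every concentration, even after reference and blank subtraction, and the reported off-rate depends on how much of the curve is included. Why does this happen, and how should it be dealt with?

Most likely the surface holds more than one population of protein. Random amine coupling leaves some molecules intact and others partly obstructed, so RNA leaves them at different rates. Capture the protein through a single biotin or tag at low density, aiming for an Rmax of 20 to 50 RU. Running at 50 to 100 µL/min also reduces rebinding, another source of slow tails.

The RNA may also be a mixture, or become one if the protein cleaves it. Check it on a denaturing gel before and after incubation with protein. If it is processed, use an inactive mutant, a resistant analogue or, for a metal-dependent enzyme, EDTA. Otherwise, use HPLC-purified RNA, heated and snap-cooled while dilute to reduce duplexes.

The third possibility is that the complex tightens after binding. To test this, inject a saturating concentration for 30 seconds and for five minutes, then overlay the normalised dissociations. Fixed surface populations should give the same shape. A growing slow fraction suggests rearrangement, provided you have excluded cleavage and competing RNA species.

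Choose a more complex model only on that evidence, since extra parameters nearly always improve the fit. If two phases persist, report both rates and amplitudes over a stated window, plus an apparent steady-state KD if the injections plateau, and check it by fluorescence anisotropy.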